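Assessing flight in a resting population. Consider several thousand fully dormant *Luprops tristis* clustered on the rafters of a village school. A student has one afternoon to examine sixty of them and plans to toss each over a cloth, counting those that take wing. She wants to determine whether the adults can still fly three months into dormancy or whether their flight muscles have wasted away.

Replace the toss with a wet tile. Fully dormant adults of this species fly from one en masse, although they do not fly when thrown.

Put an earthen tile in a plastic tray, away from the sides, and add water until it is half covered. Place 20 randomly chosen beetles at a time on the exposed surface. Allow considerably longer than the slowest takeoff in a pilot, then report departures by air out of the total. Describe the remainder as showing no flight. If none flies, verify the setup with active beetles, and dissect the dormant ones before claiming degeneration.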